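Dear colleague,

A parasitologist would naturally assume that a restored gene making RNA also makes protein. Yet Leishmania inside a sand fly can show the RNA with no detectable protein, for unknown reasons, and the gene is then unfairly judged insufficient. Evidence of an early step cannot vouch for a later one. That brings me to your project.

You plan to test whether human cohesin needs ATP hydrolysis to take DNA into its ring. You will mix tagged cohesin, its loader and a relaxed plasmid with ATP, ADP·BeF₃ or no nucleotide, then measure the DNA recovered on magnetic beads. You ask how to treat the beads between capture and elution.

Captured DNA, like that RNA, may show only that things have begun, while ring entry, like the protein, is what you care about. With hydrolysis blocked, the fission yeast proteins already enclose DNA between the loader and Smc3. Neither cold salt washes nor release by linearization tells this from completed loading. I suspect your analog sample could likewise make hydrolysis look unnecessary.

The parasitologist can stain for the final product, but you must strip away the intermediate. Wash cold, then hold half the beads on ice and half at 32°C for 60 minutes, in nucleotide-free 500–750 mM NaCl. In fission yeast, warming removes the intermediate and leaves ATP-loaded rings bound. For human proteins, run a time course, seek a point where the analog signal has levelled off while the ATP signal persists, and count that surviving DNA as loaded.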